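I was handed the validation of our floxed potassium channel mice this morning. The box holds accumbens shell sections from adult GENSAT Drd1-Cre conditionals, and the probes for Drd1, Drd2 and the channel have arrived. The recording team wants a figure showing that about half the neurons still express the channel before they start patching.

The driver catches my eye, because GENSAT Drd1-Cre can deplete a floxed transcript in most shell D2 cells as well. I might find only a quarter of neurons positive, largely background, since a deletion probe can flag around a fifth of null cells. The evidence is slim, so I must measure our allele. I'll request Cre-negative littermates and germline nulls, stain everything together, set cutoffs on those references and score blind. From each population's positive fractions, I'll calculate (conditional − null) / (Cre-negative − null). I'll call D2 cells spared only if theirs approaches one.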